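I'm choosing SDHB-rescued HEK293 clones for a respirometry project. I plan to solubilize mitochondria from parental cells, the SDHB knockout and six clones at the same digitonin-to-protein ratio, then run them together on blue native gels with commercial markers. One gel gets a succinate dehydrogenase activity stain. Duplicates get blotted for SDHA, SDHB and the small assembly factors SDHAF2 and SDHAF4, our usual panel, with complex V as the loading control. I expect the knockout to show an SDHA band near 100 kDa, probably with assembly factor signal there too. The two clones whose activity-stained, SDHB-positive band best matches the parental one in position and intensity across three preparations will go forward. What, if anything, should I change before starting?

The decision here is which two of six clones have rebuilt complex II most like the parental cells, with parental and knockout mitochondria on the same gels. That makes it a relative comparison, so I am looking for something that could distort the ranking.

Commercial native markers are generally soluble proteins, whereas complex II in digitonin carries detergent and lipid, so its apparent mass may be off. That would matter if I were deducing composition from size. Here the parental lane defines the correct position and the SDHB blot supplies identity, so a misleading ladder changes nothing.

The expected band near 100 kDa is similarly harmless. SDHA bound to SDHAF2, SDHAF4 or both could be poorly resolved, and overlapping signals wouldn't prove that they share one complex. The small factors might also transfer or stain poorly. However, none of those observations determines which clones go forward.

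The activity stain deserves more thought, because it uses artificial electron acceptors and doesn't establish that electrons reach ubiquinone. Could an incomplete enzyme pass? It would have to contain SDHB and migrate with the mature parental complex, which a species lacking the membrane anchor shouldn't do. Assuming the rescue uses wild-type SDHB, I have no particular reason to expect an assembled enzyme with a defective quinone site, and the respirometry will address function anyway.

Unequal extraction could shift intensities, but the fixed digitonin ratio and three preparations should keep that from choosing the winners. Complex V assembles independently of SDHB, so it is a reasonable loading control. Excess SDHB expression is also unlikely to mislead, because the target is a match to the parental band rather than the strongest signal.

I would start as planned and keep the selection rule unchanged. My only precaution is to image the activity stain while the bands are still darkening, since saturation could make unequal clones look alike. I am confident this will select suitable clones.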